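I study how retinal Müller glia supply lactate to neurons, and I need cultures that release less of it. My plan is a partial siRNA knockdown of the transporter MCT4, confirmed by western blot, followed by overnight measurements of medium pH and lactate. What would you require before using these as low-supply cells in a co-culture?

I would require a sustained reduction in lactate released per viable cell, which a fainter band cannot guarantee. In glycolytic pancreatic cancer cultures, partial drug blockade leaves release almost normal. Accumulated lactate might be restoring efflux. Results vary among laboratories, however, and depletion can durably lower release in breast cancer or osteosarcoma lines. Neither outcome is assured in glia.

Compare full overnight curves against control siRNA. Convert medium pH steps to acid output by multiplying by buffering capacity and summing, then confirm with lactate.

Next, establish whether transport fell. Bathe pH-dye-loaded glia in 30 mM lactate for five minutes and remove it with a fast switch, for which 25 milliseconds suffices. Permeability equals initial pH rise rate × intrinsic buffering capacity ÷ (cytoplasmic proton concentration × cytoplasmic lactate). Use 30 mM × 10^(intracellular pH − loading pH) for that lactate. Repeat late in the knockdown, in case another isoform takes over.

Before attributing reduced supply to export, check pH-matched L-lactate tolerance and intracellular pH, since acidity restrains glycolysis.

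Start the co-culture only if release stays lower.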